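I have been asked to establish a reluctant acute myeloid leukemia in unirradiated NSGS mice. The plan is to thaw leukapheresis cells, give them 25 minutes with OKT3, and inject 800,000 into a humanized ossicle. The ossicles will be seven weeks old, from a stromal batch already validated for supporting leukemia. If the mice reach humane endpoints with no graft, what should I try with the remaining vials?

The obvious suspect would be a poor niche, but these ossicles will be mature and the stroma is validated.

What bothers me is that nothing physically takes the unwanted cells out. A treatment that merely tags cells depends on their being cleared afterwards, and tissue may do that less efficiently than blood. Nobody has tested that explanation here. Still, I would be placing coated patient T cells in a niche, beside a leukemia too feeble to outgrow them. Graft-versus-host disease could end the run early, and I would blame the sample.

So OKT3 can fail with local injection even where it suffices intravenously. Other labs' experience varies, so I will check monthly blood for human CD3, taking 1% as expansion and a cue for closer welfare checks.

My next attempt, and preferably my first, will be intravenous, since that colonizes ossicles about as well without irradiation. I will use 1 µg OKT3 per million cells for 25 minutes, skip washing, and inject the same dose. At about 30 weeks I will analyze each ossicle separately, even if blood stays negative.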